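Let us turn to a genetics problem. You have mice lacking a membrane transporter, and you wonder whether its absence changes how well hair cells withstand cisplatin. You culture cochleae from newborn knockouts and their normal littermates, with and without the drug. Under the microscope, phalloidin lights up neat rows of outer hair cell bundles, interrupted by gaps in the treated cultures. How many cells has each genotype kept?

You cannot quite tell from above. Cisplatin sometimes decapitates a hair cell, and the bundle stays in its row although the body is gone. Count that bundle and you have credited the animal with a cell it no longer has. Think of several cells in a hundred, compared with only a couple for gentamicin, where bundles can be an adequate guide. Those figures are loosely established, and your mutation might change them, creating or hiding a small genetic effect.

So give the bodies their own color with a myosin VIIa antibody. Take confocal stacks over equal lengths at corresponding cochlear positions, and step through the slices, since merging them can pair a bundle with the wrong cell. A bundle earns a count only when it joins its own body. Keep separate tallies of lone bundles, which reveal the error, and lone bodies, which may still be alive.

Then, within each genotype and region, divide the mean treated intact count by the mean untreated intact count and multiply by 100. Those are the percentages you compare.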